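In the Salmonella Typhimurium lineage that includes the control strain ATCC 14028, isolates from patients, livestock and the environment with no known laboratory link often have core genomes (the genes shared across strains) identical to laboratory stocks. Assuming that such a match proves contamination or laboratory exposure therefore risks dismissing real cases.

The likely explanation is that descendants of the strain are present outside laboratories, possibly escaping repeatedly and dying out before they diverge. Some matches do trace to contamination, mislabelling or laboratory exposure. Unrecognised contamination could explain others, but fits poorly where laboratories use different controls.

When you find a match, work through these steps.

1. Ask every laboratory that handled the specimen whether it holds the strain and handled it at the same time. Ask about the patient's exposure to laboratories, biological waste, food and animals.

2. If you have the assembly, remove contaminating DNA and compare genes of at least 300 base pairs with the reference. Engineered transposons point to a laboratory source, whether by contamination or infection. Newly acquired natural plasmids or prophages favour time outside, but occasionally appear in laboratory stocks too. Most genomes have neither clue, so absence settles nothing.

3. Have a fresh or untouched specimen cultured in a laboratory that does not hold the strain. Resequencing the original isolate cannot exclude earlier contamination.

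If sequencing confirms that the strain grew again, treat it as really present and investigate all the exposures, since regrowth does not show where it was acquired. If it does not grow and the control was handled alongside the original specimen, suspect contamination and audit the batch. Otherwise, leave the source unresolved, because the patient may have stopped shedding it.

These matches occur on several continents. The Salmonella research strain SL1344 shows little sign of field isolates. Field matches to the serovar Nottingham control NCTC 7832 occur almost only where it is used, so escape and contamination are hard to separate. Whether the pattern extends to controls of Escherichia coli, Listeria or Staphylococcus aureus isn't established, so check handling history and reculture before assigning their origin.

The usual reasoning still holds in clear situations. A control strain growing in an uninoculated blank is contamination, and an isolate genetically distant from all your stocks did not come from them. A few differences are not enough, because ATCC 14028 stocks themselves differ by up to about 15 core-genome bases.

While you check, report the source as unresolved and do not link cases on similarity alone. Keep a symptomatic, culture-positive patient as a provisional case unless independent evidence indicates contamination.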